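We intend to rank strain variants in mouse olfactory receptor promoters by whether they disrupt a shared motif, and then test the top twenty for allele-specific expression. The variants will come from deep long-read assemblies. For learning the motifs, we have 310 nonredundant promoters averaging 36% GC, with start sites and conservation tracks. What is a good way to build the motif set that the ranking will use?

Mismapped reads among similar genes would be most people's first fear, but long-read assemblies largely remove it.

The weak point is that everything downstream depends on an initial screen of compositionally biased material. If that screen takes the bias as its standard of normality, it has little power for signals made of the same ingredients. Their modest enrichment is lost among all the patterns tried, and later steps inherit the gap.

Your promoters are AT-rich, so a locally trained search can leave homeodomain sites out of the motif set. A variant destroying one would then score as harmless, and your top twenty would tilt towards changes in GC-rich sites. Nothing in the ranking would reveal the omission.

Don't rely on a matched background alone, since it can hide real AT-rich motifs that a genome-wide promoter background finds. Run MEME on the 200 bases before each start site with a model from the surrounding few kilobases, then again with a model from every mouse promoter. Pool the motifs from both, as neither background is always best.

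Apply your composition controls to that pool before scoring variants. Measure enrichment using 10,000 dinucleotide-preserving shuffles, compare proximal counts with the preceding 200 bases by a one-sided binomial test, and compare conservation within sites against the rest of the promoter by a one-sided rank-sum test. Adjust for the number of motifs, and give most weight to variants in motifs that clear all three.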